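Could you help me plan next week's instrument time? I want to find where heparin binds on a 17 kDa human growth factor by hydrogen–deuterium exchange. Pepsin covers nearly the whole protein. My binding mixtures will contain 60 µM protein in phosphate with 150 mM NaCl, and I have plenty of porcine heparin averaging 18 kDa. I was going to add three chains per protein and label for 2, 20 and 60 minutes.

The biggest change I would make is to put the protein in excess, at about five molecules per chain. Heparin this long binds several proteins at once and may clump them. At your ratio, or even 1:1, you could lose much of that coverage and see protection everywhere.

Multiply protein µM by chain kDa, then divide by 1000 times the protein-to-chain ratio. That gives 0.216 mg/mL heparin for 5:1 and 0.54 mg/mL for 2:1. Make both, plus a control without heparin, and look for a size-exclusion shift in your labeling buffer.

Next, add a point at 30 seconds or earlier. By two minutes, the difference may be gone.

Spend your first day running all three mixtures with deuterium, as an unlabeled digest cannot show blanket protection. You need this check because the evidence is slim, other groups' results are mixed, and your salt may demand more heparin. Step upward if nothing changes, and downward if peptides vanish or everything is protected.

Finally, collect replicates at the lowest dose giving clean, localized protection. Prioritize positively charged patches that strengthen with dose, and confirm them by mutagenesis.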